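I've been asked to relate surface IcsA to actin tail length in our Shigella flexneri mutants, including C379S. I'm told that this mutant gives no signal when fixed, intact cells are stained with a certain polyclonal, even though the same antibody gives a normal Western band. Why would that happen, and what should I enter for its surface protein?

C379S is exported, so entering zero would be wrong. Its epitopes are probably hidden by a changed conformation, though dimerization with neighbouring IcsA could cover them instead. I can check our strain without settling that.

I'll treat intact mutant and matched wild-type cells with and without proteinase K, then blot, making sure a protease-sensitive periplasmic protein survives. I'll also blot filtered, precipitated medium for shed IcsA. If C379S is digested like wild type and shed, I'll list it as exported and keep its serum fluorescence out of the tail-length correlation.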